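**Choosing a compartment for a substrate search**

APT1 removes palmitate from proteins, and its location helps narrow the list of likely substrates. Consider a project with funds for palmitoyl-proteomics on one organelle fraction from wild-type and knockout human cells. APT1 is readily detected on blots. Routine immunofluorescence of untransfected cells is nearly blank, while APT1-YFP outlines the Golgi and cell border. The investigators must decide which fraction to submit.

The choice should wait until the endogenous enzyme has been located. The Golgi and surface distribution appears to result from the fluorescent protein, whereas untagged, myc-tagged and endogenous APT1 are found chiefly at mitochondria. Following the YFP images could therefore spend the budget on a fraction that omits the main pool.

The blank staining probably reflects an inaccessible epitope. Gentle detergents are unlikely to expose it, so the useful change is to replace permeabilization with hot SDS retrieval.

1. Fix both genotypes on glass coverslips for 20 minutes in 3% paraformaldehyde at 37°C.
2. Quench with 50 mM ammonium chloride for 10 minutes, washing three times in PBS before and afterward.
3. Immerse for 30 minutes in retrieval buffer (5% SDS, 10 mM Tris base, 1 mM EDTA, pH 9.0), for which room temperature is reasonable.
4. Heat the plate for 5 minutes at 95°C without letting the coverslips emerge.
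5. Allow cooling, then wash in room-temperature PBS three or more times.
6. Leave overnight in 0.5% BSA in PBS, preferably at 4°C.
7. Give each antibody, primary then secondary, 30 minutes at room temperature and three washes.

Experience varies between laboratories, so the result needs local validation. Prepare a matching set with 0.1% Triton X-100 for 5 minutes, and adopt the treatment whose signal is lost in the knockout. Inspect cell retention and organelle shape, and make sure TOM20 and GM130 co-stains, raised in compatible hosts, withstand the heating.

Before committing samples, blot gradient-purified mitochondria. APT1 should be enriched together with TOM20, while tubulin and GM130 are depleted. If imaging and fractionation agree, submit the mitochondrial fraction.

That decision does not rule out substrates elsewhere. Lanes loaded with equal protein show enrichment rather than each compartment's share of the enzyme, and retrieval may wash away cytosolic APT1.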